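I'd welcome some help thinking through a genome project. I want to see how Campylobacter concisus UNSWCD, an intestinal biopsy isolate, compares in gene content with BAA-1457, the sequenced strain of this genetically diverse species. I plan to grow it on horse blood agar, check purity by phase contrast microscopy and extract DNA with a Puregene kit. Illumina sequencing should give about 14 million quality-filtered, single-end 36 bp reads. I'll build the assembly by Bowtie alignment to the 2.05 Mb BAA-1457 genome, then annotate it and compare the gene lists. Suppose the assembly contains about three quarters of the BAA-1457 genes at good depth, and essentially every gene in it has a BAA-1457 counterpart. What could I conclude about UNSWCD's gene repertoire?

The two gene lists are not independent. BAA-1457 has its own complete sequence, whereas the UNSWCD assembly can contain only what aligns to it. Reads from UNSWCD-specific genes are discarded, so essentially every assembled gene would have a counterpart even if the isolate carried hundreds of additional genes, which is plausible in this species.

Divergence also distorts the missing quarter. Bowtie typically tolerates only two or three mismatches in reads this short. At 10% divergence, a 36 bp read averages 3.6 mismatches, so shared but divergent genes can lose much of their coverage and appear absent. Insufficient sequencing is not a credible explanation, since about 500 Mb gives roughly 250-fold coverage, but depth cannot remove either bias.

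The supported conclusion is that UNSWCD shares at least about three quarters of the BAA-1457 genes, with the remainder either absent or too divergent to map. The result does not show that its repertoire is smaller or a subset of the reference. The reads should be assembled de novo, including all unmapped reads, and the predicted proteins compared in both directions. Paired or longer reads would help resolve fragmented regions and confirm absences.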